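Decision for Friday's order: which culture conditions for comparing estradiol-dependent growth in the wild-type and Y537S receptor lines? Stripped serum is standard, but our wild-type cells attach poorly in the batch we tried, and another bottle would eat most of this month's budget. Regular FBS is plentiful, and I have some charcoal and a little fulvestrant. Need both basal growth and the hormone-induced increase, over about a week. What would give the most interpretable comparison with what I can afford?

I'd strip your own FBS and spend Friday's money on phenol red-free medium, plus dextran and filters if needed. Regular FBS partly stimulates wild-type receptor, so it would obscure the mutant's basal advantage.

Stir serum with washed dextran-coated charcoal, about 0.25% charcoal and 0.025% dextran, for 30 minutes at 56°C or overnight at 4°C. Spin, repeat and sterile filter, making one batch for the whole comparison.

Homemade serum may also attach poorly, so seed both lines in regular FBS overnight, wash gently twice, and switch to 10% stripped serum for three days. Take a day-zero count, then give vehicle or 1 nM estradiol for six or seven days, feeding every two or three. Try this with your leftover commercial batch too, since it may be fine once cells are attached. Collagen or poly-lysine coating helps if they lift.

Save the fulvestrant for a hormone-free arm in each line, at 100 nM to 1 µM, favoring the high end because Y537S is less sensitive. A large drop in wild-type growth suggests residual estrogen. Report basal doublings and estradiol-added doublings separately.

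If neither stripped serum works, regular FBS with and without fulvestrant measures receptor dependence, but won't give you true basal growth. You may still get an estradiol response in regular FBS by seeding near 10,000 cells/mL and replacing all the medium and treatment daily, which removes secreted factors that blunt it. Pilot that in your wild-type line, separately from the fulvestrant test, since those conditions can weaken its inhibition.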